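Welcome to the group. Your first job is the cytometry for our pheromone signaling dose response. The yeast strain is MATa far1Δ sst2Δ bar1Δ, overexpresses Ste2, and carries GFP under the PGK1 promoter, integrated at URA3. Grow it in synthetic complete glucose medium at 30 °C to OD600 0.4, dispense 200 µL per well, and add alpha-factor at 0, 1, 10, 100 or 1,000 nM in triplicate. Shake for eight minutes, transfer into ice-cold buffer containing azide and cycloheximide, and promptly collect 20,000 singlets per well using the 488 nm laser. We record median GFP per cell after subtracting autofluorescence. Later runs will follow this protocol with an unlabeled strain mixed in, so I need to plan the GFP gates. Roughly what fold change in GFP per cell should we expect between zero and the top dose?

Let's start with what drives the GFP. PGK1 is a glycolytic gene whose promoter is strongly and steadily active in glucose, and it is not a pheromone-induced Ste12 target like FUS1. Deleting SST2 and BAR1 makes the cells very sensitive, so we expect the top dose to saturate signaling, but neither that nor the extra Ste2 connects the pathway to this promoter.

Could GFP per cell change indirectly? Prolonged pheromone treatment can produce larger, arrested cells with altered total fluorescence. Here, far1Δ prevents the usual arrest, and eight minutes is too short for much change in shape. If we assume a typical 90-minute doubling time, cells add only about 6% to their protein in that interval. Even stopping GFP synthesis entirely would barely move the large, stable pool, and maturation delays the appearance of anything new. Cold and cycloheximide then prevent further synthesis.

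We should also ask whether existing GFP could change brightness, since that needs no new protein. GFP dims on acidification, but glucose-fed yeast hold their cytosol near neutrality, and we have no good reason to expect pheromone to cause a large enough shift. Azide could lower cytosolic pH, but every well gets the same stop buffer and is read promptly, so any dimming should be shared across doses.

Finally, could we end up measuring different kinds of events? Pheromone induces agglutinins, which might matter if the unlabeled strain is MATα. The exposure is brief, however, and we already gate on singlets. Adding unlabeled cells will lower the median of the whole mixture, but should leave the brightness of the GFP population unchanged.

We should therefore expect about 1.0-fold, with differences of perhaps 10% or less from ordinary well variation, and I am quite confident of that. Plan on one fixed GFP gate between the unlabeled and labeled populations for all doses.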